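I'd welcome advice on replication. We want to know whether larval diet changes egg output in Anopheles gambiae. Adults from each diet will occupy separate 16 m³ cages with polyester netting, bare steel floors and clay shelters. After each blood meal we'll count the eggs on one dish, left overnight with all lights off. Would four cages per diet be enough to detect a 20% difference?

Before choosing a number, look at how the measurement gets made: the animals have to bring it to one small spot in a large space. Where other surfaces can be mistaken for that spot, the tally combines how much they produce with how well they navigate. Replication reduces random error, but cannot separate those two things.

In large dark cages, Anopheles gambiae often lays on a metal floor, probably because the shine suggests water. Your counts are therefore likely to run low, and nobody knows by how much. If diet also affects searching, you could report a fecundity difference that isn't there. Even without that, variable losses could hide a real one.

Light the dish dimly throughout each collection night, and estimate your variance under those conditions. Before dusk, place a 16 cm dish holding soaked sponge and filter paper next to each shelter. Aim a cool lamp at it, with little spill onto the steel, and let the room lights follow their normal cycle. In a pilot with both diets, count eggs in cleaned, marked floor patches and scale up to estimate the share that the dish captures. Choose the dimmest setting that keeps this share high, use it in every cage, and calculate your replicates from the variation among those lit collections.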